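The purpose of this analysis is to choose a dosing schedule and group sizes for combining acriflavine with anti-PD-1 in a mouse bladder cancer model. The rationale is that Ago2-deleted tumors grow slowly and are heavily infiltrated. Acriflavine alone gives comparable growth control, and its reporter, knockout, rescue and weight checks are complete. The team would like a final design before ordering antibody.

Confirm that acriflavine shares the deletion's immune effects before scheduling any combination. It also reaches host cells and, despite those checks, can halve infiltration and act without lymphocytes, undermining the rationale. Published experience is mixed, so verify this locally.

For both interventions, count CD45+ cells per milligram against controls around day five. Calculate intervention-to-control mean volume ratios in normal and Rag2-deficient mice, testing the host interaction on log volumes. Proceed only if both raise infiltration and both lose their benefit in deficient hosts. Otherwise, evaluate a different inhibitor first.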